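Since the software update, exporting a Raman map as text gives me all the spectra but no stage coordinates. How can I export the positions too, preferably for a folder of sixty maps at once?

The positions are almost certainly still in the original map files, and the update has probably reset an export option. Look for a setting that includes XY coordinates or a table layout, and check whether they now go into a separate header file. For sixty maps, though, I'd read the originals in Python.

1. Choose a reader for your instrument. RosettaSciIO handles Renishaw .wdf and Horiba LabSpec XML, and renishawWiRE also reads .wdf, exposing positions as xpos and ypos. For WITec projects, the MATLAB toolbox WITio is a good option.
2. Loop over the folder with pathlib, writing one CSV per map with x, y and the intensities in each row, and wavenumbers in the header.
3. Before running the whole batch, plot one map with an asymmetric feature and compare it with the instrument's display to catch flips or swapped axes.

If the reader rejects the updated format, try the vendor's batch converter, or ask support for the previous export layout.

For regular grids, you can also rescue your existing text files by rebuilding coordinates from each map's origin, step size and dimensions. Check that the spectrum count equals rows times columns, and reverse alternate rows if the scan was serpentine.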